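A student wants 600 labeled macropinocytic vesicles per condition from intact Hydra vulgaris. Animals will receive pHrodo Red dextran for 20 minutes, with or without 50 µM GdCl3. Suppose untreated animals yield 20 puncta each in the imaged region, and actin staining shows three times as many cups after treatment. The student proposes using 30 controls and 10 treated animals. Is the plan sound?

Divide the target by vesicles per animal, starting from the control yield: 600/20 gives 30 animals in each group. The cup ratio does not belong in this calculation.

To see why, let cups form at rate f and last for an average time L. At steady state, a snapshot contains

C = f × L cups.

Let p be the fraction that close, and d the fraction of the resulting vesicles detected at imaging. A pulse of length T yields roughly

V = f × p × d × T vesicles.

Substituting for f gives

V = C × p × d × T / L.

Tripling C therefore triples V only if p × d / L stays constant, which cup counts cannot establish. In intact Hydra, gadolinium can markedly increase C without detectably increasing V under this labeling. Which terms change is unknown: cups may stall or abort, or their vesicles may escape detection.

If the yield stays at 20, ten animals supply only 200 vesicles, so the plan is unsound. Budget 30 treated animals, count their puncta in a pilot, and reduce the number only for a repeatable gain.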